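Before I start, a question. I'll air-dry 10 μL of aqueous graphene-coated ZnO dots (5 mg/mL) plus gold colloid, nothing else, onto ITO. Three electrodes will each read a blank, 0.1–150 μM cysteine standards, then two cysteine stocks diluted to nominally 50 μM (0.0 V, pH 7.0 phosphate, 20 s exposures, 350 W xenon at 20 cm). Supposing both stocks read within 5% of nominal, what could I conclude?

I start with what the electrode measures. Light creates electrons and holes in the ZnO, and cysteine consumes holes, reducing recombination and increasing the photocurrent. Ascorbate, glutathione or other electron donors could do the same, so the signal doesn't identify cysteine. In plain phosphate with known cysteine stocks, however, there is no obvious rival donor. If a stock contained no cysteine, I would expect a return towards the blank, and substantial oxidation to cystine should make it read low.

My main concern is whether the electrode stays the same throughout the series. ZnO can photocorrode, thiols bind gold, and a film without binder can shed material. But a dozen or so 20-second exposures total only about four minutes of light, the pH is mild, and both the carbon coating and hole scavenging should limit corrosion. The order of readings also tests this concern. The stocks come last, so drift large enough to matter should pull them away from the earlier calibration. To get agreement falsely, both stocks would need concentration errors that happened to offset the drift on three electrodes, which seems unlikely.

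Could retained cysteine supply the signal instead? The stocks follow the 150 μM standard, so strong carryover should make them read high. There is no reason for it to land at 50 μM, provided the calibration has a clear slope there. A final blank would check this cheaply.

I would conclude that both stocks contain approximately their nominal cysteine concentration relative to your standards, and that the calibration held well enough over the run to measure about 50 μM in this buffer. If the standards were freshly and independently prepared, that supports the stocks' actual concentrations; if they came from the same stocks, it shows only consistent dilution and readout. Selectivity in mixtures and long-term reuse would need separate tests.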